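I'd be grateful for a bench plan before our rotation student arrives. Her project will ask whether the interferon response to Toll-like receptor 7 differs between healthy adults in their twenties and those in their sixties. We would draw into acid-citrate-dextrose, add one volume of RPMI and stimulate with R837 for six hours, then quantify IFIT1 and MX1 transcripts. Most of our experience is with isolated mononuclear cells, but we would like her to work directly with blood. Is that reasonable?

Yes, it is. Moving from isolated cells to blood causes trouble with the oligonucleotides CpG-C and ORN-8L. Both induce interferon genes in mononuclear cells, whereas in healthy adult blood under your conditions their response is mainly inflammatory and lacks an evident interferon signature. Results with them vary among laboratories, so anyone choosing one should run a pilot comparing blood with matched cells, alongside an R848 control.

Your stimulus, R837, is a small molecule, and it induces an interferon signature in this very blood assay. That holds regardless of why the oligonucleotides behave differently, and it activates the receptor your student wants to study.

Have her prepare an R837 culture and an unstimulated culture from every donor, matching any solvent. She should keep the interval between collection and stimulation consistent and include both age groups in each batch. After six hours, she can extract RNA, normalize IFIT1 and MX1 to stable reference genes, and calculate each donor's log fold change over the unstimulated culture. Start recruiting, and compare those values between the age groups.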